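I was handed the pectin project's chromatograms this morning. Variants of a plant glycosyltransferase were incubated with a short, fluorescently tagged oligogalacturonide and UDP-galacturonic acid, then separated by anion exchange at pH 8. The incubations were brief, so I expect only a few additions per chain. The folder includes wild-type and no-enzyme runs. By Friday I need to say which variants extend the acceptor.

I would normally score later peaks, though that fails when neutral galactose alternates with glycerol-phosphate and their opposing shifts hide short products. That would call for a high-percentage gel. Here, though, every added residue is galacturonic acid, which is negatively charged at pH 8. No neutral addition offsets it, so extension should move these chains steadily later. I will locate the acceptor in the no-enzyme run, divide new later-peak area by total tagged area, and compare with wild type. Variants clearly above background go down as active.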